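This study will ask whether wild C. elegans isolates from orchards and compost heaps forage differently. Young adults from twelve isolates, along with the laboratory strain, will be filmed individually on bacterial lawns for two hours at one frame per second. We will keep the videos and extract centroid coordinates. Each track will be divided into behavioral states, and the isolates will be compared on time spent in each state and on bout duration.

Tracks will be segmented by a hidden Markov model with Student's t emissions. Practical experience with such tracks is that Gaussian emissions give states lasting only seconds, whereas the following procedure gives bouts of a minute or two.

1. We will flag a reversal (r = 1) when successive velocities satisfy v₁·v₂ < 0. Acceleration will be (v₂−v₁)/Δt and travel direction will come from v₁+v₂, with sum and difference swapped at reversals.
2. The feature vector x will hold speed, acceleration magnitude and sideways acceleration, each transformed by asinh(value/scale), with scales of 1 µm/s or 1 µm/s².
3. Each state will have mean μ, covariance C and reversal probability p. Its emission, with three degrees of freedom, will be P(x,r) ∝ pʳ(1−p)¹⁻ʳ |C|^(−1/2) (1+q)^(−3), where q = (x−μ)ᵀC⁻¹(x−μ). Sideways acceleration will have zero mean and no correlation with the other features.
4. The switching probability will be fixed at Δt/τ, with τ = 86,400 s for every isolate. This sets a penalty and does not specify bout length.
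5. We will fit one state, then add states, up to three, by copying the fastest with slightly higher mean speed. After each split we will iterate forward-backward, updating p, μ and C with transitions fixed and C pooled. After convergence, both constraints will be relaxed for one pass.
6. We will keep the fit with the highest excess entropy, which is the entropy of overall state occupancy minus the mean per-frame state entropy.

We will also fit Gaussians with identical features, pooled covariance and τ, and view video at the switches. If switches match real brief behaviors, we will adjust τ or add states. Otherwise, if both fits fragment, we will check tracking, then try binning frames or raising τ. If neither fragments, Gaussians will suffice. If only Gaussians fragment, we will compare the isolates using occupancy and bout durations from the t fit.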